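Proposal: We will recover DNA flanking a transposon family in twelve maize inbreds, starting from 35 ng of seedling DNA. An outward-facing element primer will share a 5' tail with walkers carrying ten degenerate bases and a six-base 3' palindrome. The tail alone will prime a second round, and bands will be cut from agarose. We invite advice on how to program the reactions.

Review: Your wanted and unwanted products depend on the same inefficient step, but need it a different number of times. When opportunities are few, anything requiring two unlikely events can stay scarce despite having many more places to start.

Here the unlikely event is probably walker priming, since each of a million variants is so dilute. A junction needs it once, whereas a walker-to-walker fragment needs it twice. Counting palindromes in maize would therefore exaggerate the background and push you into needless nesting. Letting walkers bind throughout, however, would give that background time to build.

Make the number of permissive cycles your main control. With Taq, 0.2 µM element primer and 0.4 µM walker, run about 20 linear cycles annealing and extending at 72°C. Follow with one to three annealing at 55–65°C, and never more than five. Dilute 25-fold into 0.4 µM tail primer for 23–29 two-step cycles at 70–72°C. For each inbred, also run the first round with each primer alone, and reamplify those tubes. If only the pair gives discrete bands, expect them to be true junctions.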